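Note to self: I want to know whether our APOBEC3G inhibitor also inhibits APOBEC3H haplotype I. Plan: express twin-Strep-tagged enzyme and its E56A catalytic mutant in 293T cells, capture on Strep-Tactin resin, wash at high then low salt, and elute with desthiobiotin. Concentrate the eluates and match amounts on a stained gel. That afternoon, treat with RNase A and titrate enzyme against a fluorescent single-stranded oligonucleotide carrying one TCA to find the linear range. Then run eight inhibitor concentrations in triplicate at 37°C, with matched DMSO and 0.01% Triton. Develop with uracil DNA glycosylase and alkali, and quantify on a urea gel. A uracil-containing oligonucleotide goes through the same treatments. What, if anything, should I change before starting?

Haplotype I is an unstable form of APOBEC3H, so I expect a modest yield from 293T cells. Concentrating a weak eluate also concentrates contaminants, and a host deaminase or nuclease could then supply some of my signal. The E56A preparation goes through the same purification and is matched on a gel, so it should reveal that background. Low yield itself will show up before I commit any inhibitor.

Bound RNA suppresses APOBEC3H activity, but RNase A treatment is already included. The short duplex that holds the dimer together should be largely protected, so I see no reason to change that step. Using the enzyme that afternoon limits decay, TCA is a suitable target, and finding the linear range keeps substrate exhaustion from hiding inhibition.

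Next I consider what an inhibitor tube experiences that a vehicle tube doesn't. DMSO is matched, and Triton makes inhibition by colloidal aggregates less likely. The compound does travel into the development step, where blocking uracil DNA glycosylase would mimic blocking the deaminase. However, my uracil-containing oligonucleotide receives the same treatments, including compound, so that would be visible. Fluorescence interference is a smaller worry, because the gel should separate compound from DNA and I can measure the cleaved fraction within each lane.

A falling curve would therefore be interpretable. A flat one would leave me comparing today's APOBEC3H result with APOBEC3G inhibition measured on another occasion, perhaps in another buffer. That would matter for quoting a precise selectivity ratio. My question is simply whether this compound inhibits this enzyme, though, and nothing here suggests that the stock has deteriorated or the conditions would disable it.

I'll run the plan as written, moving to the inhibitor series once the planned titration shows activity clearly above E56A. I'm fairly confident it will give a trustworthy answer over the concentrations tested, with too little active enzyme being a likelier setback than a misleading result.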